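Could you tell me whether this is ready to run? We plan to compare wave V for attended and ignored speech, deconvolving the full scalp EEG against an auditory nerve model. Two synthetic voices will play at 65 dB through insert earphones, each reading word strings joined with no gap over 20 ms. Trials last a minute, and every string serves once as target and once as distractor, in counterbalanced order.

You are reading a small, fast response from a recording that also holds large, slow ones, and both might follow your instruction. That becomes a problem when something in the stimulus triggers the slow responses and the analysis spreads them under the fast one.

In ordinary narration, pauses do this, even when cut to 500 ms. They evoke attention-dependent cortical offset and onset responses, which deconvolution smears across zero lag, mimicking a brainstem effect. With such material, you would zero the EEG during either talker's long pauses.

Your voices never stop for more than 20 ms, so there are no long pauses to mask. Using identical strings in both roles also rules out differences between recordings. Go ahead with the full EEG, and compare the maxima at 4–9 ms as planned.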